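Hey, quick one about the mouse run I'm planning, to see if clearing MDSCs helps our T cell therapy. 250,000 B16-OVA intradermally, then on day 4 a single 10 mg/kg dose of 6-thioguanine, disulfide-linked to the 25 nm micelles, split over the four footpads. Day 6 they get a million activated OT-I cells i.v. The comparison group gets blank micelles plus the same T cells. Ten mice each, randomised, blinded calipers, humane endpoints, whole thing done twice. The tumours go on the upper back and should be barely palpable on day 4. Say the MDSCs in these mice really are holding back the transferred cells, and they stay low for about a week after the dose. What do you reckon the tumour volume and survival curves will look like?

From the footpads, 25 nm micelles drain through lymphatics within hours, reach the blood, and are taken up largely by myeloid cells, where reduction releases thioguanine. A melanoma cell on the back could also receive some and, being in cycle, suffer for it. To mimic improved therapy, however, that exposure would have to remove much of the tumour. With B16 doubling roughly every two to three days, even killing a third buys only a day or two, and one distant dose reaching a barely vascularised nodule probably achieves less.

The dividing OT-I cells would also be vulnerable, but they arrive 48 hours later. Free thioguanine clears within hours, and most carrier should by then be sequestered. They therefore meet little drug and spend their first five days or so, when much of their expansion and killing occurs, with suppression reduced.

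The curves should overlap initially and separate around days 10 to 14. Controls should show a temporary slowing, while the thioguanine group should show deeper, longer control or regression and a survival curve shifted right, roughly by several days to two weeks. Most tumours will probably regrow as MDSCs return and OVA-poor cells escape. A drug-only arm would quantify the probably small direct contribution.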